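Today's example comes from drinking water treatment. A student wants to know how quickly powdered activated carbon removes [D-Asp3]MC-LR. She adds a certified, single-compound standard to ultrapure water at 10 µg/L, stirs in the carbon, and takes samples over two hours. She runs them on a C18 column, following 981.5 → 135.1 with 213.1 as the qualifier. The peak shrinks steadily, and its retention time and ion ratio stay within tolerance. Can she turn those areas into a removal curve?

Yes, she can, and I want you to see why. When would we distrust those two fragments? We would distrust them in a natural extract with a great deal of MC-LR and only a little of her compound. MC-LR can bring along isomers of her analyte that are missing a methyl from the Adda backbone. They can emerge at the same time and give the same two ions, so the answer is inflated without any warning. There we would quantify on 539.3, qualify on 375.2, and look for the isomers at 553.3 and 361.2.

Now, what went into her beaker? She used pure water, carbon and one certified compound. There is no bloom material and no excess of MC-LR to bring those isomers in, and adsorption will not create them.

So she keeps the strong 135.1 signal, which helps as concentrations fall. She converts areas to concentrations with her calibration curve, divides each by the matching control without carbon, and subtracts that fraction from one. Plotting this against time gives her removal curve.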